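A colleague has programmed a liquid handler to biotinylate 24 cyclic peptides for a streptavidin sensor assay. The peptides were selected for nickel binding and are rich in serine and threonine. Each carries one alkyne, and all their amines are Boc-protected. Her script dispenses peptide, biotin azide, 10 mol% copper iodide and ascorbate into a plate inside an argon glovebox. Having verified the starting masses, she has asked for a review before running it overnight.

Protecting the amines and adding a little copper is customary, but with metal-binding peptides it can give no product. Boc leaves the hydroxyls and backbone amides available, and these may hold the catalyst. With ten peptide molecules per copper, little active metal might remain. Known nickel binding is reason enough to put a copper ligand in the first run.

Have the robot dispense copper(I) iodide premixed with 2,2′-bipyridine. A reasonable guess is 0.2 equivalents of each, with 0.4 of sodium ascorbate and two of azide, at 8 mM peptide in DMF. Sample for LC-MS after two hours at room temperature, seeking the combined mass of the two partners. Warm slow reactions to 60°C.

Support for this remedy is narrow, the trapping is inferred, and experience varies among laboratories, so reserve wells to test it. Run one peptide with and without bipyridine. Also couple a simple alkyne with and without peptide present. Inhibition by peptide suggests trapping and justifies trying more complex, THPTA or TBTA. Failure in both wells implicates the reagents or oxygen.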